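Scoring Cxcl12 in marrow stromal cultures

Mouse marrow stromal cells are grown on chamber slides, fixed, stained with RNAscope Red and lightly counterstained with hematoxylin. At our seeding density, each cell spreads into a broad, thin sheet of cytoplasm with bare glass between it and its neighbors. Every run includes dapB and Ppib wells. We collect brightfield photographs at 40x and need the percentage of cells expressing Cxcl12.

Score these cultures from the brightfield photographs. Red dots get lost when small cells with little cytoplasm pack their dark nuclei together, as in intact marrow, and such material needs the red product imaged by fluorescence. Here the cells are large and separate, so dots lie against pale cytoplasm where they are easily seen.

1. Inspect the Ppib well first, because a blank cell means little unless RNA was preserved and the assay worked.
2. Set dot size and count thresholds from the dapB well, for example so that fewer than 1% of its cells qualify. This keeps background out of the result.
3. Sample fields on a fixed grid under constant illumination, so that striking cells do not steer the selection.
4. Count dots in every whole cell, and record those below threshold as "not detected," since any assay has a detection limit.
5. Divide positive cells by cells scored and multiply by 100. List dots per cell separately, because frequency and strength of expression answer different questions.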